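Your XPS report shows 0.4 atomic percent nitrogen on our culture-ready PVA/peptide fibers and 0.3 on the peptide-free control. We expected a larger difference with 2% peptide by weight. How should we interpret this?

The result is inconclusive: it neither confirms surface peptide nor shows that it is missing. Peptides typically contain about 15 to 20% nitrogen by weight, so a uniform 2% loading in PVA would add only about 0.3 to 0.4 atomic percent. You would therefore expect roughly 0.6 to 0.7 in total. Your value is lower, but this close to the detection limit, a 0.1 difference from the control can easily be noise.

Three things could be contributing:

1. Background may be masking the signal. PVA contains no nitrogen, so the control's reading reflects noise, contamination or processing. Glycine, Tris and culture medium all add nitrogen, so submit samples that have seen none of them, rinsed in ultrapure water.
2. Peptide may have washed out during preparation. This is likely if it was simply blended, even in crosslinked fibers. If yours are PVA/poly(acrylic acid)/glutaraldehyde cured in HCl vapor, soak a fresh batch and its control in 1 M NaOH (corrosive) for 12 hours after curing and before any washing. This can hold the peptide in, though the mechanism is unknown, so check retention as below. For other formulations or alkali-sensitive peptides, use covalent attachment.
3. Peptide may lie below the outer 5 to 10 nm that XPS samples. Grafting it onto finished fibers would help, although a dry surface in vacuum can differ from the hydrated one cells encounter.

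The quickest next step is to compare as-spun and fully washed fibers, each with a matched control, using longer N 1s acquisitions at three or more spots. Include an unwashed film with 10% peptide as a positive control. A nitrogen excess that disappears after washing points to leaching.

To settle retention, I would use amino acid analysis on the finished mats, or HPLC on the saved washes. Good bulk retention with little surface nitrogen suggests burial, whereas low bulk content indicates loss. Fluorescently labeled peptide is a convenient fallback, provided you subtract the blank fibers' fluorescence.

Before raising the loading, test function too. For an adhesion peptide, compare serum-free attachment at two to four hours against blank and scrambled-peptide fibers, because cells can respond to amounts that XPS cannot resolve. Shake gently before counting, since cells stick weakly even to plain PVA.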